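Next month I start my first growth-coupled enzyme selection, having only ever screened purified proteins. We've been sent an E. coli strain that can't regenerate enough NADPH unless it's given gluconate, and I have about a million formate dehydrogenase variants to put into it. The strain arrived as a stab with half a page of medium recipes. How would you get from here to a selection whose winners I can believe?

Spend the first two or three weeks showing that growth depends on both formate and active enzyme, and only then commit the library. Streak the stab now on the recommended medium with gluconate, verify the deletions in a few colonies and freeze them. Keep gluconate in all routine cultures to limit selection for bypass mutants. Ask the senders about known escape routes and supplements, since strains lacking icd also need 2-oxoglutarate or glutamate.

Build controls in your library vector, ideally low to medium copy: a known NADP-dependent formate dehydrogenase, your parent enzyme and an inactive version. Wash cells three times and inoculate at OD 0.01 into the senders' minimal medium with its usual carbon source and 0, 10, 30 or 75 mM sodium formate, plus a gluconate control. Follow growth for a week, using 30 degrees if folding is doubtful. Plate about a billion inactive-control cells across several selective plates to measure escape, then check that you can recover the positive from a 1:100,000 mixture with them. If escape is high, a preculture containing the selection's carbon source may be favouring bypass mutants despite the gluconate. Check by growing precultures from several separate colonies with that carbon source or a substitute, and use whichever gives less escape while the positive control still works.

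For the library, aim for at least three million transformants, which gives about 95% coverage if variants are evenly represented. Build it in a cloning strain, electroporate it into the auxotroph, recover with gluconate and freeze aliquots. Wash and select at least a hundred million cells in each of three independent flasks. Start with generous formate, then lower it or the expression level over three to five 1:100 transfers. Liquid culture favours the fastest growers, while plates are better if escapers are common or you want diverse, modest hits, so do both initially. If nothing grows, a little gluconate can help weak variants get started.

Sequence the starting and selected pools, looking for substitutions enriched across flasks. Most importantly, reclone each winning gene into fresh vector and fresh host and confirm formate-dependent growth, which excludes host and copy-number mutations. Finally, purify five to ten and measure kinetics with formate and both cofactors, because growth rewards expression as well as catalysis.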